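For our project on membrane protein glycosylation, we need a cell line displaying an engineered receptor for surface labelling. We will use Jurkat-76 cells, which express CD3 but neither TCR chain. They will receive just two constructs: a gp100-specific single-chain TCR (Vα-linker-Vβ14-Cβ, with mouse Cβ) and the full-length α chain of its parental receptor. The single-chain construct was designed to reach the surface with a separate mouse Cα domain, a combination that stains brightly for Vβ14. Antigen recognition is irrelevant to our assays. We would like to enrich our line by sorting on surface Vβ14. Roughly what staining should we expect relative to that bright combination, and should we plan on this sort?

Surface export of a TCR requires assembly with CD3, which depends on paired constant domains and their charged transmembrane segments. The single-chain construct supplies only Cβ, so alone it should remain largely in the endoplasmic reticulum. Jurkat-76 contributes CD3 but no TCR chain, leaving the introduced α chain as the only possible partner.

That chain carries a complete Cα, with its connecting peptide and transmembrane segment, and so contains everything the separate Cα domain normally provides. It also carries an extra Vα. The issue is whether this domain prevents assembly, given that Vβ14 already has a tethered Vα beside it. Steric exclusion would require the tethered pair to stay firmly closed and the extra domain to have nowhere to go. However, Vα-Vβ interfaces are often weak, and the linker is flexible. The incoming Vα could displace its tethered copy or sit to one side while the constant domains pair. As the parental partner, it is fully compatible with this Vβ. Either arrangement permits CD3 recruitment, although an unpaired variable domain may reduce folding and export efficiency.

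A species mismatch is not a serious obstacle. If the parental α chain has a human constant region, it can still pair with mouse Cβ, and such hybrids assemble with human CD3. They may be less stable than the all-mouse pair, which again suggests lower intensity. No endogenous β chain is present to compete for the α chain or for CD3.

The antibody needs only an accessible, folded Vβ14, which should survive whichever Vα occupies the interface. Any disturbance of gp100 binding is irrelevant here. Because export requires both constructs, the stain also selects doubly expressing cells.

Plan on the Vβ14 sort. Expect clearly positive staining, probably below the bright mouse Cα combination but of the same order, roughly half as a working estimate. Confidence is fairly high that the population will be sortable, and considerably lower in the exact ratio.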